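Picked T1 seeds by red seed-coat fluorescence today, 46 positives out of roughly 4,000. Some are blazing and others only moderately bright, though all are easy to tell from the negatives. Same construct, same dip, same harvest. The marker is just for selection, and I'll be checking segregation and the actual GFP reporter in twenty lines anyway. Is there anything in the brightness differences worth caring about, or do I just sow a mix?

Just sow a mix. That spread is normal for independent T1s, mostly reflecting insertion site and copy number, and 46 in 4,000 is a healthy rate.

The blazing seeds are somewhat more likely to carry multiple copies, which can silence later, so include plenty of moderate ones. Seed brightness won't reliably predict your GFP, and your planned checks will sort out the useful lines.

Sow about 25 to 30 to be sure of twenty, note the brightness class on each label, and keep the rest dry as a reserve. In T2, count 100 to 200 seeds per plant and look for 3:1 red to dark, which indicates one locus, though not necessarily one copy.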